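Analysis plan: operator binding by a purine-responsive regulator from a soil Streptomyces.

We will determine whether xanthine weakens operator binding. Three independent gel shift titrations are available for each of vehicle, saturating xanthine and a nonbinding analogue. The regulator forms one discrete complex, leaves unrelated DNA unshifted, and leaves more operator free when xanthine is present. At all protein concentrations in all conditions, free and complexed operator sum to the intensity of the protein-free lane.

**Choice of readout.** Free probe misrepresents affinity when a ligand rescues DNA from aggregates, which show up as signal trapped in wells or lost from the lane. In these gels, the two bands contain the entire input with or without xanthine. Any added free operator therefore comes from the specific soluble complex, and the standard gel analysis applies without further solubility work.

**Estimation.** After background subtraction, fraction bound will be calculated as 1 − (free signal/protein-free lane signal). Each titration will be fitted to fraction bound = P/(Kd + P), with P the regulator concentration. A quadratic model will replace this if the operator concentration is not well below Kd. We will divide the xanthine and analogue Kd values by the vehicle Kd and calculate confidence intervals from the replicate log ratios.

**Decision.** We will conclude that xanthine weakens binding if its ratio is clearly above both one and the analogue's ratio, given that uncertainty. The conclusion will apply to this operator under the assay conditions.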